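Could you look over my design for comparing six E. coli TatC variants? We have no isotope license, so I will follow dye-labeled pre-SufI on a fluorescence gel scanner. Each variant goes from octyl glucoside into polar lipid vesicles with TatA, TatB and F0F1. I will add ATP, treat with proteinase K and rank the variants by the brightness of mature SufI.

As designed, even wild type will probably look dead, because your vesicles lack MPIase, a glycolipid that seems to recruit Tat precursors. Prepare one batch of donor liposomes containing purified MPIase and dioleoylglycerol. Fuse it into every preparation by three rounds of freezing, thawing and sonication, ending at about 5% of each relative to phospholipid. Rank variants by total protected fluorescence over input, including uncleaved pre-SufI, because imported protein may never mature. The supporting evidence is narrow, so first validate your labeled substrate with wild-type vesicles made with and without MPIase.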